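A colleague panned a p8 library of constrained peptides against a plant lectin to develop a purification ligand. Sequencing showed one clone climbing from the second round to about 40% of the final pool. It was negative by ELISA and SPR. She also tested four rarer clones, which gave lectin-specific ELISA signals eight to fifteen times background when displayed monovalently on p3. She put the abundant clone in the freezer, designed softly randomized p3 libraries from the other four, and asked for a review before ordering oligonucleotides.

Her plan is sound, and she should place the order. Shelving an early, dominant clone is risky when all the alternatives bind very weakly, because multivalent selection can find a good parent that ELISA and SPR both miss. That would justify testing it further and diversifying its unvaried loops on p8. Her four clones, however, already give strong, specific signals on monovalent p3, so she has parents that can be matured in that format directly. Rescuing the frozen clone is probably unnecessary. She can select as planned and confirm several folded descendants by SPR.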